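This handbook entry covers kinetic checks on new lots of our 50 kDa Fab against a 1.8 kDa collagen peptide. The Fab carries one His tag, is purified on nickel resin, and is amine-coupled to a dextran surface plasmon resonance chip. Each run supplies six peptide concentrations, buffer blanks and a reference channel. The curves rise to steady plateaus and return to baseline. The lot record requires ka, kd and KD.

The response reflects all surface mass, including Fab. When one His tag anchors a Fab, antigen binding can apparently release some, causing sagging that blanks cannot correct and that calls for separate phase fits. Our Fab is attached covalently, so ordinary analysis applies.

1. Subtract the reference and blanks, because this removes bulk shifts and shared drift.
2. Fit both phases globally to a 1:1 model, because the amount of Fab stays constant.
3. Inspect the residuals, since systematic curvature signals a poor fit.
4. Record ka, kd and KD = kd/ka so that lots can be compared.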